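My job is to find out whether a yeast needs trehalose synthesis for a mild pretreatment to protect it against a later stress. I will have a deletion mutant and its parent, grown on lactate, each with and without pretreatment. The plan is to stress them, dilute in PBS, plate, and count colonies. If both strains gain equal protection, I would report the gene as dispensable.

Normally I would divide by unstressed counts, but that cancels dilution losses only if stressed and unstressed cells lose equal fractions. Lactate-grown *Candida albicans* tps1Δ loses viability in PBS, so my mutant needs checking. I will hold both strains, from every treatment, for 20 minutes in PBS and in fresh medium, then plate. Cells can divide in medium, so the parent's shortfall is my benchmark. I keep PBS if counts stay close and the mutant never fares worse. Otherwise I will test 1 M sorbitol and use a diluent that passes before calling the gene dispensable.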